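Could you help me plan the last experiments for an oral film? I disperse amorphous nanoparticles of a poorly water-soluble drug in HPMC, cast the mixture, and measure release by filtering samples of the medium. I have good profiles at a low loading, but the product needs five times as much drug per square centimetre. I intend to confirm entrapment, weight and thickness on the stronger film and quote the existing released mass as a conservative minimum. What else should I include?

Include a dissolution run at the product's loading, because that figure is not a minimum. In films of this kind, five times the loading can release less than half the mass, and your three checks would miss it. The reason is not established. Your drug and HPMC grade may be fine, so test before changing anything.

Run the strong film beside the weak one, and compare milligrams as well as percentages. If release is adequate, keep HPMC.

If it collapses, repeat both loadings under verified sink conditions, with enough medium to dissolve the whole dose comfortably. Assay filtered medium, unfiltered medium and an extract of the spent film. If the collapse disappears, or the missing drug turns up as solids in the medium, fix the assay.

Drug left in the film points to the formulation. Hydroxypropyl starch restores release for curcumin–chitosan particles, whereas a plasticizer swap or a little added polymer does not. It is unproven for your drug, but if your film retains its dose, try starch first and test it at full loading.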